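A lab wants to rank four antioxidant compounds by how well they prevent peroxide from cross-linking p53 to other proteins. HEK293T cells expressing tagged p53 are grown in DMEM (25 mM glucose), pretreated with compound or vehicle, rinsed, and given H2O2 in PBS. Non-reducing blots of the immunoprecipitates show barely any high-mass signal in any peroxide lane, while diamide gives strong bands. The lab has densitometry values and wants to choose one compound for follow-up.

The cells were grown in 25 mM glucose, which can suppress the very signal being ranked.

**1. Why can these values not identify the best compound?**
The vehicle control has almost no complexes to prevent, so differences are largely noise. High-glucose cells probably remove the disulfides quickly using NADPH, and exposure in PBS does not overcome this.

**2. How should the assay be repeated?**
Grow and treat cells in 5.6 mM glucose DMEM, where peroxide can rival diamide. Pilot overnight versus several days of adaptation. Harvest early, with 200 µM diamide for 15 minutes as a reference. Apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide, immunoprecipitate, and blot with and without reductant.

**3. When is a ranking justified?**
It is justified once peroxide plus vehicle gives reducible bands clearly above untreated cells. Support for the glucose effect is thin, so verify it in both media, each with untreated controls. Then rank compounds by the fall in complexed p53 as a fraction of total p53, stating the glucose level.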